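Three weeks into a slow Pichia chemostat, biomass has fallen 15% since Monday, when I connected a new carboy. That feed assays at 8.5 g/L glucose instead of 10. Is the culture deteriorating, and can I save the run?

Your culture is almost certainly fine, and the run can be saved. The feed has 15% less glucose, and in a glucose-limited chemostat that gives 15% less biomass at the same yield. Growth rate returns to the dilution rate once things settle.

- Make a fresh carboy and assay it before connecting, alongside the weak feed and any old feed you kept. Spiking the current one with 1.5 g glucose per litre remaining also works, provided only the glucose was short.
- Check the preparation record. Weighing glucose monohydrate as anhydrous explains about 9%, while excess water would have diluted everything. If the feed is cloudy or its glucose keeps falling, suspect contamination, replace the line too and check the culture by microscopy and plating.
- Keep the flow unchanged, since raising it would alter the growth rate.
- Allow three to five volume changes before steady-state sampling, which is five to eight days at 0.025/h, and confirm stable dry weight and CO2. Flag samples taken since Monday as transitional.

If your experiment only needs yields and specific rates, you can instead stay at 8.5 g/L and calculate with that value, which saves time on an ageing culture.

I'd only investigate further if biomass keeps falling or residual glucose rises. In that case, check the actual flow, working volume and viability.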